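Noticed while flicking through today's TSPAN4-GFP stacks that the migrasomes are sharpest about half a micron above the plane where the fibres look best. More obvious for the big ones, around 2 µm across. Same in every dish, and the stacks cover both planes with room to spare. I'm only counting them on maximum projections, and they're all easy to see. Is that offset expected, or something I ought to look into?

That offset is expected, and you don't need to look into it. Retraction fibres are thin and lie almost against the glass, whereas migrasomes are rounded vesicles that stand above it. A membrane marker such as TSPAN4-GFP looks sharpest around the vesicle's widest point, so bigger migrasomes come into focus higher up. For one that is 2 µm across, a perfect sphere would put that plane about 1 µm above the glass, and half a micron fits a slightly flattened shape.

Your stacks cover both planes, so the maximum projections capture everything you need for counting. Carry on as you are, with the same z step and counting criteria across dishes.

A few things may be handy as you go:

- If two neighbours merge in a projection, or a bright spot looks doubtful, scroll through the original slices to check for a rounded body attached to a fibre.
- If you later want diameters, measure each migrasome in the slice where it is widest, since its footprint in the fibre plane can underestimate its size.
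- For a figure, project only the slices spanning the fibres and migrasomes, which keeps both sharp with less background.

To see the geometry for yourself, open a large one in Fiji's Orthogonal Views. It should sit on the fibre plane, looking somewhat stretched in z by the optics.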